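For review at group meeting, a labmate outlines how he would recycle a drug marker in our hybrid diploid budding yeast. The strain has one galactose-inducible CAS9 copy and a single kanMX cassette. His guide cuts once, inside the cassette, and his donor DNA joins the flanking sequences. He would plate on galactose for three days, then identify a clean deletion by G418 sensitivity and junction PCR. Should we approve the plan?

The plan is sound. Long induction becomes a poor choice in this kind of yeast when the guide attacks Ty1 repeats throughout the genome. In that setting, days on galactose leave very few cells alive, most of them without CAS9, and yield about the same number of alterations per clone as a pulse lasting a few hours. Repairing one Ty1 site still leaves many others available to cut.

His guide has just one target, and it lies within the DNA being deleted. Once a cell has repaired the break with the donor, that target is gone. The cell can go on making Cas9 and grow into a colony without being cut there again. Cells that keep an intact cassette remain open to cutting, so continued induction favors the loss he wants. He also needs only one correct clone, and is not relying on events accumulating or calculating a rate from the time on the plate.

We should approve three days on galactose, followed by the drug test and junction PCR he has already planned.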